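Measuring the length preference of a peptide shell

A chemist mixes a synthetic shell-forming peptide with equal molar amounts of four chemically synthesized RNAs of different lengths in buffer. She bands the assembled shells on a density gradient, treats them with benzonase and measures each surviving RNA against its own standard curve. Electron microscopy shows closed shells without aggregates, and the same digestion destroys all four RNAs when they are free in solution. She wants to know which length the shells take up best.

Most people would simply compare the protected amounts, and here that is correct. This reading becomes unsafe when shells come from cells, because cellular RNA can band at the same position and survive nuclease without any capsid. Such preparations need a matching fraction from capsid-free cells. These shells, however, were assembled entirely from synthetic ingredients, so no cellular complexes are present. Divide each RNA's protected amount by its input amount, average over independent assemblies and rank the four fractions. The largest identifies the length that is taken up and protected best.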